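A sharp fluorescent band sits high on an agarose gel, far behind the free dye. It is supposed to be DNA whose nicks have been filled with labelled nucleotide. But impurities in the dye stock can travel to that very spot, so you overestimate labelling unless you remove them before loading.

Notice how general that is. A position tells you where something ended up, and several things can end up together. Now let's try a different instrument.

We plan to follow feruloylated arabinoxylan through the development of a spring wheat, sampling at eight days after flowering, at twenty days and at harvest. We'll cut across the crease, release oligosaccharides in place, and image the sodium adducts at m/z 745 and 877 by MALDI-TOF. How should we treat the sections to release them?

Our spot on the gel is now a mass, and our labelled DNA is the feruloylated fragment. What travels with it? You need a fact about wheat here: young grain's arabinoxylan is heavily acetylated. Xylanase alone releases abundant acetylated fragments at 743 and 875, and their isotope peaks, two daltons up, bury our faint targets. You would overstate early ferulate, flattening or even reversing the developmental trend.

The DNA people can use a spin column. Our interference belongs to the polymer itself, and we must keep everything in place. So spray acetylxylan esterase together with the xylanase, having checked that it leaves ferulate attached. Start with 5 U/mL xylanase at 0.3 µL/mm², for three hours at 40 °C in saturated humidity. Increase the esterase on your youngest grain until the 42 Da acetyl ladders go, and use that mixture at every stage. Then confirm that 745 and 877 survive the loss of 743 and 875.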